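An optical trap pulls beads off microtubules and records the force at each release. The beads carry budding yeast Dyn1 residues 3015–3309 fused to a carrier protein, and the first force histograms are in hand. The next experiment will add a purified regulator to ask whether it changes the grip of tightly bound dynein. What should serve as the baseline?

First replace the fragment with Dyn1 3019–3309 K3077C/A3250C on seryl-tRNA synthetase, disulfide cross-linked and kept non-reducing.

Release force reflects the binding domain's conformation, conformation follows the stalk helices' alignment, and fusion boundaries set that alignment. Starting at 3015 adds four residues to one helix, giving the weak 89:82 register, so the existing histograms describe the wrong state. Starting at 3019 gives 85:82, which needs the cross-link for full strength. Expect release at roughly 2–3 pN once locked, against about 1 pN unlocked. Verify this before adding the regulator.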